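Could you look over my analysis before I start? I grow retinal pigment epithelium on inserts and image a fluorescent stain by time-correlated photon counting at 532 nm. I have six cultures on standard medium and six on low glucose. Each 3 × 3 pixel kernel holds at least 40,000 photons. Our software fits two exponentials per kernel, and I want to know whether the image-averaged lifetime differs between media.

The usual approach is to fit each kernel and average the map, and its flaw appears in dim recordings. With a few hundred photons, kernel fits can give shorter lifetimes than fits to whole-cell sums, possibly because the slow tail is barely sampled. Your kernels hold at least 40,000 photons, so the tail is well populated and your plan is sound.

1. Keep the kernel size, estimator and instrument response correction identical for both media.
2. Fit each kernel and inspect the residuals.
3. Calculate τm = a₁τ₁ + a₂τ₂, with the amplitudes summing to one.
4. Average τm over the cell layer in each image, then within each culture.
5. Compare the two sets of six values, reporting the difference and its confidence interval.

Outlining every cell would add little to these bright image averages. Agreement between the two approaches varies among laboratories, so confirm it by summing and refitting a few cells from one image. You should get nearly the same lifetimes as their kernels give.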